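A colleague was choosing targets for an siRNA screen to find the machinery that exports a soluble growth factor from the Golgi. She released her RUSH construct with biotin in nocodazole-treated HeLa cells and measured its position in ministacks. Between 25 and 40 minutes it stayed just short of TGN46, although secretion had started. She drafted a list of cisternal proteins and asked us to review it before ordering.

Most people would first screen where the signal stops. However, cargo entering the cis-Golgi and cargo concentrating in the trans-Golgi network (TGN) can average to that position, so her list may omit the relevant machinery. Before ordering, she should chase for at least 60 minutes to drain the ER, look for separate cis and TGN pools by immunogold electron microscopy at 30 minutes, and immunoblot a furin-cleavable version. Late TGN46 overlap, TGN gold and exclusively cleaved secreted protein together justify TGN targets. Laboratories report mixed results, so her own cells must decide.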